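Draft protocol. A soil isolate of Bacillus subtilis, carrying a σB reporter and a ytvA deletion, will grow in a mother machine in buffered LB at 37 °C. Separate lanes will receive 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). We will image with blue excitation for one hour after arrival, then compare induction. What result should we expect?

Comments. Blue light can activate σB through YtvA, but this strain lacks that sensor.

My concern is that two different treatments share one short deadline. Whichever acts more slowly will seem weak, whatever it eventually achieves. Stem-cell models of the blood-brain barrier suffer this way: mouse layers need about a week to seal, for unknown reasons, and look defective on the two-day human schedule.

I suspect that MPA will likewise look inactive, and that you might wrongly declare the isolate insensitive to it. In the laboratory strain, CCCP gives a transient response that is half-maximal at about 20 minutes, whereas MPA needs about 190 minutes and then stays high. Your isolate's timing needs checking.

1. Time each agent's arrival with dye.
2. Image every 10 minutes, continuing for at least 10 hours with MPA.
3. Score CCCP at its brief peak.
4. Score MPA over four to six frames once the mean is flat and above roughly 90% of its full rise, provisionally at 6–8 hours.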